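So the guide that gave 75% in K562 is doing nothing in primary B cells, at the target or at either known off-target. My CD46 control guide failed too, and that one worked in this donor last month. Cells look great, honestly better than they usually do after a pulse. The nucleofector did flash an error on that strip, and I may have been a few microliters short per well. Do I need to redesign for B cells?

No, keep the guide. The cells almost certainly never got a proper pulse. A failed CD46 control, an instrument error and unusually healthy cells all point to delivery. The causes to consider, likeliest first, are these:

1. The wells were underfilled or held bubbles, either of which can disrupt the pulse. Use a fresh strip with the full volume, normally 20 µL for the 16-well format, and prepare 10% extra. Tap the strip so the liquid covers the bottom.
2. The buffer or electrical contact was wrong. Remove all medium from the pellet, use in-date, supplemented solution, keep RNP to about 10% of the volume and seat the strip firmly. Look up the logged error code, which may distinguish these problems.
3. The Cas9 has lost activity. That would explain both guides failing, though not the error, so try a fresh aliquot if a clean pulse still gives nothing.

Repeat with last month's program and activation conditions, running your target guide, CD46 and an unpulsed control. Add a well of GFP mRNA if you have it, since that reports delivery by the next morning. Check indels at about day 3 and CD46 loss around day 5.

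If the error recurs in properly filled wells, try another unit and call the manufacturer. Redesign only if CD46 works and a fresh aliquot of your guide still fails.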